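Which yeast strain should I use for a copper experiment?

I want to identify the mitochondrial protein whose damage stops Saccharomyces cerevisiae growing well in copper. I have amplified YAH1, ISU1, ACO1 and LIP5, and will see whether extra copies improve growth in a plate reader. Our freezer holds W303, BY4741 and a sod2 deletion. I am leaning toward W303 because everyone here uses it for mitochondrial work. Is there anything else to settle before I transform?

Use BY4741, because this choice can decide whether you see anything. It is defective in Hap1, a regulator of respiratory genes. Extra ferredoxin (Yah1) can roughly double its growth rate in copper, yet give no detectable benefit in W303 or once HAP1 is restored. Healthy mitochondria may simply have capacity to spare.

Leave the sod2 strain frozen. Without Sod2, extra ferredoxin worsens copper sensitivity, probably because its fragile clusters release iron. Losing methionine sulfoxide reductases also removes the protection.

1. Clone your genes into a high-copy Tet-off vector such as pCM190, and omit doxycycline.
2. Grow transformants in yeast nitrogen base with 2% glucose and the necessary supplements. Cluster assembly is essential on glucose too, and respiratory medium could shift which target limits growth.
3. Titrate copper nitrate until empty-vector cells are clearly slowed but still dividing. Try 0.6–1.1 mM first.
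4. Dilute exponential cultures to OD600 0.1 and follow them at 30°C, with and without copper, in at least three independent experiments.
5. Calculate ln(2)/doubling time and compare with empty vector. Also divide each gain by the fold overexpression from qRT-PCR, since expression varies between constructs.
6. Follow up hits and important negatives with partial loss-of-function alleles, at a dose that hardly affects the wild type. This can work even in W303.
7. Retest hits with HAP1 restored. Losing rescue shows background dependence and does not disqualify them.
8. Check for damage, since neighbors such as Isu1 can help without being targets. Preload with iron-55, remove the label, incubate with or without copper, and count label in the immunoprecipitated protein, allowing for recovery.
9. Confirm that overexpression restores an essential downstream process, such as Rli1-dependent ribosomal subunit export.

Support for the strain effect is thin, covering only ferredoxin and copper, and its mechanism is unproven. Step 7 tests it in your hands.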